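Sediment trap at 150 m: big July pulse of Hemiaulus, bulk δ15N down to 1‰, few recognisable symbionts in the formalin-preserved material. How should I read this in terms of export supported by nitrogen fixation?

I'd read it as export substantially supported by nitrogen fixation, probably through Hemiaulus and its symbiont Richelia. Scarce symbionts count little against that, because they are hard to see without fluorescence, which fades in formalin. In North Pacific H. hauckii, even fresh ones can fluoresce red like chloroplasts and stay hidden until the host is crushed on glass.

Assuming −1‰ for fixed nitrogen and 5‰ for nitrate, about two thirds of the trapped nitrogen came from fixation. Substitute your local subsurface nitrate value (3‰ would give half), multiply by nitrogen flux, and compare with the pre-pulse samples.

Partial nitrate uptake and recycled ammonium also give light nitrogen, so be more cautious if surface nitrate was measurable. Nor can bulk δ15N tell you which diazotroph did the fixing.

To strengthen the link, measure δ15N on a Hemiaulus-rich fraction and try Richelia nifH qPCR, although a negative from formalin means little.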